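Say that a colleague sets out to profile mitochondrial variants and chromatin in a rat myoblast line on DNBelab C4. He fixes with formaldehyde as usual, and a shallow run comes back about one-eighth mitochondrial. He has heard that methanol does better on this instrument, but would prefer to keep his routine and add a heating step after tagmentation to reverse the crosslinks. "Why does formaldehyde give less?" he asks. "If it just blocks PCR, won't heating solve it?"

Nobody has pinned down the cause. Crosslinks might hinder PCR after encapsulation, though that would reduce the mitochondrial share only if mitochondrial DNA suffered more than nuclear DNA. Another possibility is that methanol lets Tn5 reach mitochondrial DNA more readily. In that case, heating after tagmentation would come too late. His proposal thus depends on one unproven explanation, whereas changing fixative depends on neither.

He should try methanol first. That means 10 minutes on ice in 1 mL of precooled absolute methanol, a 5-minute spin at 300 × g and 4°C, and a cold PBS wash. He then permeabilizes in 0.1% NP-40 buffer on ice for 10 minutes, washes, and makes libraries.

To confirm the gain in myoblasts, he can add human cells and run both fixatives with the same lysis and shallow depth. He should look for higher unique mitochondrial counts per cell, sufficient nuclear fragments and transcription start site enrichment, and at most about 1% mitochondrial DNA from the other species. He should shelve the heating step and spend his next run on methanol.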